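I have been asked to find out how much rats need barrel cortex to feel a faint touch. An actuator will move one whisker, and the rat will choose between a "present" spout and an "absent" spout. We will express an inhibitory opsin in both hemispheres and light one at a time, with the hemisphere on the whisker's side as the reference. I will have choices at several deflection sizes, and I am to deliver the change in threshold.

My first concern is that reference. In mice doing this task, ipsilateral silencing produces more "present" answers, even when nothing moves, while contralateral silencing produces fewer. Subtracting one from the other exaggerates the deficit. Silencing both largely cancels the bias. That knowledge comes from mice, and results vary among labs, so I need to test it in our rats.

First, each hemisphere needs its own comparison with interleaved unlit trials. This matters most, because it shows whether my reference moves. I can use one target per session, light half the trials, and include zero and near-threshold deflections.

Second, I will run sessions with the light visible but blocked from the brain, and make recordings to verify suppression. Large deflections can leave residual activity, so good performance there would not show that cortex is dispensable.

Third, if ipsilateral light shifts the answers, I will silence both hemispheres and see whether the bias cancels. I must map both targets and match the light per site. In mice with halorhodopsin, two fibres over thinned skull at 30 mW each, lit throughout the trial, work. My recordings will have to show what suffices in rats.

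Fourth, I will deliver raw response curves, false alarms and d′ = z(hit rate) − z(false-alarm rate), where z is the inverse standard normal cumulative distribution. Threshold blends bias with sensitivity, and the fitted slope is an unreliable guide to sensitivity here. Sensation may suffer too, since contralateral silencing lowers near-threshold d′ in mice. Evidence for a modest bilateral loss is weak, and that loss is not a validated measure of what cortex contributes.

Fifth, I will train separate rats with the spouts swapped. A decision bias will follow the answer's meaning, whereas a motor preference will keep its direction.

I will accept the ipsilateral reference only if verified suppression leaves "present" answers and false alarms unchanged, with narrow confidence intervals. If they move, it becomes an experimental condition and I book the bilateral sessions.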